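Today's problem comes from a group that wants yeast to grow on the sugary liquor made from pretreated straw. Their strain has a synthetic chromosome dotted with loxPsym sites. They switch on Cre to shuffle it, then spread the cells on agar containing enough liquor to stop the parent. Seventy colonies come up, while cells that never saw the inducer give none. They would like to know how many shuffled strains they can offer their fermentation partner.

Answering "seventy" could overstate the collection two- to fourfold. The empty plate tells you that growth needed the induction treatment, but it cannot measure background inside the treated culture. Recombination kills or slows many cells, which favors those that escaped it. Such cells can form colonies under stress, although why they do so only after induction is unexplained. The size of this error rests on thin evidence, so measure it for straw liquor.

How? Run PCR across loxPsym sites in randomly chosen colonies, and call the positive fraction p. Sequence several negatives, and call the fraction of those with rearrangements q. Your estimate is p + (1 − p)q, reported with counts and uncertainty.

Next time, make the cells prove that Cre acted. Put URA3 and LEU2 facing each other, without start codons, between opposed wild-type loxP sites, behind one promoter and start codon. Inversion makes a Ura+ cell heritably Leu+. Now leucine-free liquor plates demand Cre activity and tolerance together, provided the liquor itself supplies too little leucine for growth. You will get few colonies, strongly enriched for rearrangements, and you still genotype them.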